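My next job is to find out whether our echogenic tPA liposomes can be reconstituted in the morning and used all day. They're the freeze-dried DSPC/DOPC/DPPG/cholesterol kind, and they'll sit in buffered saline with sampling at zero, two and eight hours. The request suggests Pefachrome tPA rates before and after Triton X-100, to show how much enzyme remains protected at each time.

I need to think about what the intact rate means. Shielded tPA in this formulation still cleaves Pefachrome, so enzyme could lose its protection during the day with little change in that rate. Resistance to PAI-1 would reveal the loss.

At each time I'll split a sample containing 3–5 µM tPA four ways. A gets buffer, B gets a twofold molar excess of PAI-1, C gets 0.5% Triton, and D gets Triton before PAI-1. Each addition needs five minutes, and then I'll dilute and take initial slopes at 405 nm.

Free tPA gets the same treatments. If it resists PAI-1, or D stays high, I'll sort out inhibition or lysis first. Once those controls work, B's excess over D means shielding.

Labs disagree on how much lysis raises activity, so I'll check ours, correcting C by dividing it by free tPA's C/A. Should that clearly exceed A, I'll first try the unvalidated 100 × [1 − (A − B)/corrected C]. Otherwise, I'll plot **100 × B/A** against time, with 100 × D/C as background.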